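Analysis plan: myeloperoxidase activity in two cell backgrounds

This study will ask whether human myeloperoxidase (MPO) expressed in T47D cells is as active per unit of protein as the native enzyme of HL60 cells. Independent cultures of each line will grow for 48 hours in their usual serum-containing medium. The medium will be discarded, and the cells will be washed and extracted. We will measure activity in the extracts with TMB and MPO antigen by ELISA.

**Choice of medium.** Special culture conditions are needed when the aim is to learn how active MPO is at secretion. Hydrogen peroxide in the medium destroys that activity for good, regardless of serum and by a different amount in each line, while the protein remains detectable. Such studies require catalase during conditioning, replaced daily and added again at collection, and then removed before assay.

Our samples contain the MPO held inside the cells. For intracellular activity in T47D and HL60, catalase in the growth medium brings no significant gain, so we will keep the usual medium.

**Procedure.**

1. We will harvest and wash both lines on the same schedule, then extract them in buffer containing 50 nM catalase.
2. We will load the extracts onto high-binding plates coated with 2 µg/mL polyclonal anti-MPO antibody. Extraction buffer alone will serve as the blank.
3. After capture, we will wash the wells so that catalase from the buffer cannot consume the assay's peroxide. TMB development will run for 30–45 minutes.
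4. We will determine total MPO in a second set of wells, since hands-on experience is that the activity reaction can ruin antigen.
5. Dilutions of purified MPO will calibrate both measurements. Any extract reading above a standard curve will be diluted and assayed again.

**Calculation and reporting.** We will subtract blanks, convert signals using the standard curves, and average replicate wells. Specific activity will be calculated as activity divided by antigen, giving one value per independent culture. We will report each line's mean and the ratio between lines, with confidence intervals, as intracellular specific activity. The study will proceed in ordinary growth medium.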